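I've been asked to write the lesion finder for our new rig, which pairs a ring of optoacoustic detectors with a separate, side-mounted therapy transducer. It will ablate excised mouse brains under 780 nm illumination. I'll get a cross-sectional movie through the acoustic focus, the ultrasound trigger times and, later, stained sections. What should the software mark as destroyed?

Each pixel brightens as its tissue warms, but in ex vivo mouse brain the focus then dims mid-sonication. Its neighbours sometimes gain more, so marking the maximum could miss the core. I'll average baseline-relative traces in nested bands shaped like the focus, fit exponential heating curves up to switch-off, and mark bands whose rise clears the noise and then breaks off. That outline will be rough and often undersized. Labs get differing results, and our geometry is new, so I'll adopt it only if the sections show that downturns and lesions go together.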